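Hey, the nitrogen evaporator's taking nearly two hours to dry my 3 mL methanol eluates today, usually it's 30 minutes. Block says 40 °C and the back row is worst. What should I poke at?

It's most likely low nitrogen flow, and the back row being worst suggests a leak, blockage or partly closed valve on that side of the manifold. I'd check in this order:

1. Look at the supply with the gas running. A nearly empty cylinder, a nudged regulator or someone sharing the line can leave you with pressure that looks fine until you draw on it. Restore the usual setting or swap the cylinder, turning the flow down first so you don't splash your samples.

2. Close or plug unused positions, and check any row valves. One open port can steal much of the flow.

3. Compare front and back needles over spare tubes of methanol. Each should make a small, steady dimple. Swap a weak needle with a good one, and if the problem follows it, sonicate it in methanol or replace it. If the whole row stays weak, look for kinked tubing and test the fittings and manifold seal with leak detector solution, with your samples out of the way.

4. Check the height. The tips should sit about 1 to 2 cm above the liquid, with the head level, and be lowered as it evaporates.

5. If the flow is good, put a thermometer in a tube of water at the front and back for ten minutes with the gas off. A cool back row means a badly seated block or failing heater. Narrower tubes than usual will also run cold.

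If flow and heat are both fine, dry 3 mL of clean methanol beside a sample. If that takes the usual 30 minutes while the sample stalls near the end, you've carried water over from the cartridges. Add about 1 mL of ethanol or acetonitrile to help it off, and dry the cartridges longer before eluting next time.

For today, use the front row with the back shut off, or a vacuum concentrator. Stay at 40 °C, and get them completely dry if you're derivatizing.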